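A plant biochemist would assume that phenylalanine in an extract came from the leaf. Yet in unbuffered extracts, mild acidity makes more of it from a precursor, arogenate, inflating the reading wherever that precursor is abundant.

I also read that PCR of entirely unspliced bZIP60 template can yield a faint product of spliced size, probably because hairpins disturb copying, so splicing appears where there was none. Both procedures manufacture something believable.

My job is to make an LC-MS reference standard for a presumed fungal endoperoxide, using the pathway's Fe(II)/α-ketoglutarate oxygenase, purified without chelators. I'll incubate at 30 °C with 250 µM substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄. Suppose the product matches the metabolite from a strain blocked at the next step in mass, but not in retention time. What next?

My incubation could also be altering a susceptible molecule before I see it. The endoperoxide would be my arogenate, and spare Fe(II) my acid, probably cutting the O–O bond to give an equally heavy isomer. That standard would misidentify peaks in every extract. Subtracting a background, as for PCR, won't recover a lost compound.

So I'll omit the supplement and depend on the iron already in my roughly 10 µM enzyme, keeping 100 µM FeSO₄ for a side-by-side reaction only. I'll quench without acid and co-inject each with the strain's metabolite. This behaviour is known from just one enzyme, so I'll scale up the unsupplemented reaction only if its product coelutes.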